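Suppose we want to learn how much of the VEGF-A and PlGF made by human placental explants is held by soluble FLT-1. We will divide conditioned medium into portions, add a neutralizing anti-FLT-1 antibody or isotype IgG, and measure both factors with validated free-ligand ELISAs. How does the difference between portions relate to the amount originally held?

The complexes exist before the antibody arrives, so any rise depends on emptying occupied receptor. Let B be the bound concentration and d the fraction released. Neglecting losses,

rise in free ligand = d × B.

A rise near zero thus fits either small B or small d. Nor can d be borrowed from another ligand. On preloaded mouse FLT-1-Fc, one antibody lowers retained VEGF-A signal while PlGF-2 signal persists. Whether that reflects receptor binding or plate sticking is unresolved, and human proteins need their own check.

To gauge d, load receptor-Fc and identically blocked Fc-only wells with 2 ng/ml ligand for two hours at room temperature. Maintain ligand through six hours with antibody or isotype, bracketing your working dose. Wash and read within the linear range. Both surfaces permit sticking, so define S as receptor-Fc signal minus Fc-only signal. Provided S(isotype) is substantial,

d ≈ 1 − S(antibody)/S(isotype).

Soluble complexes may behave differently, so use d only as a guide. Interpret the rise when most ligand is displaced. Otherwise, try receptor knockdown in the explants or measure the complexes directly.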